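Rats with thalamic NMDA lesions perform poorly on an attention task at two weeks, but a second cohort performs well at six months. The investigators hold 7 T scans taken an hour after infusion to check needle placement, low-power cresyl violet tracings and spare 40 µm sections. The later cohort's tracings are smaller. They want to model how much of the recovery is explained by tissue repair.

Start with what produces each measurement. NMDA rapidly causes oedema, which brightens T2 images even in tissue that will survive. At 7 T this region is largest at one hour, while vehicle produces almost none. Thus bright volume B = kL, where L is the final lesion. Because k averages about five but varies widely, B identifies successful infusions without determining L.

Cresyl violet stains glia alongside neurons, so damaged tissue can look populated. Traced volume is therefore C = fL, with f around one half at low power. Over months f falls, probably as gliosis recedes. A smaller C can therefore mimic repair while L stays constant.

NeuN marks only neurons, removing that dependence on glia. Stain every fourth section from a random start and outline the neuron-free zone, including gliosis. Each outline represents 4 × 0.04 mm, so L = summed area × 0.16 mm. Compare cohorts on L before modelling repair.

These relationships have not held in every lab. Check them against your own scans and adjacent sections stained both ways.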